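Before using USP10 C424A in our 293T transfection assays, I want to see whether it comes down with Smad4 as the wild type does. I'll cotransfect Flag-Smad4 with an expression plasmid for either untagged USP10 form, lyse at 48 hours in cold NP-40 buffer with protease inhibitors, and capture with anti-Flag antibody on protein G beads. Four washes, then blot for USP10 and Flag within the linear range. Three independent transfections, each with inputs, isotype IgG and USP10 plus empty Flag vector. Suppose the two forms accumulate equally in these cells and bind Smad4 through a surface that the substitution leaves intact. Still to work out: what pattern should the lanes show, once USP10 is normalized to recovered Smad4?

C424A removes the catalytic cysteine, but coprecipitation depends on binding. With equal amounts of the two forms and an intact binding surface, each unit of Flag-Smad4 should bring down about the same amount of either.

Could overexpression or the tag create an association that native proteins would not form? That would matter for a claim about endogenous complexes. Here I am asking whether the mutant behaves like wild type in transfected 293T cells, which is exactly where I will use it. Both forms meet the same tagged bait at the same abundance, and the IgG and empty-vector lanes cover sticking to beads or antibody. It does not change this comparison.

Inputs should show equally strong USP10 bands for both forms, with Flag-Smad4 wherever it was transfected. The isotype IgG precipitates should contain little or none of either protein. Anti-Flag precipitates from the empty-vector samples should have no Flag-Smad4 and little or no USP10, despite plenty of USP10 in their inputs.

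Both experimental anti-Flag lanes should show Flag-Smad4 and a clear USP10 band at the same position. After normalizing USP10 to recovered Smad4 and setting wild type to 1, C424A should also be about 1 across the three transfections, within ordinary blot variation. The mutant should come down with Smad4 as well as the wild type does.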